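You can remove something important and see no change, provided that something else covers for it.

Take bacteria feeding on transferrin, an iron-carrying protein. With barely enough chelator to clear background growth, a mutant without the transferrin receptor thrives, probably on escaped iron. The plate looks convincing, yet only a higher chelator dose makes growth require the receptor.

Or take the lamins that line the nucleus. A mutant that polymerises poorly can look normally placed and normally immobile, because a lipid tail fastens it to the membrane. Remove the tail and the defect appears. Both assays had allowed a second way to pass.

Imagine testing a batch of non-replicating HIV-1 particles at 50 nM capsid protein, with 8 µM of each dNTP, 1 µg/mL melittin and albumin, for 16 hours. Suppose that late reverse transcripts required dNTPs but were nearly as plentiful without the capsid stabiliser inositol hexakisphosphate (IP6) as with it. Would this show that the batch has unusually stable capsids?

Here too, one support is gone and we see only the finished product. IP6 takes the receptor's place, melittin the chelator's, and lingering membrane possibly that of the lipid tail. We risk awarding the capsid credit for protection supplied from outside it.

The result would not establish unusual stability. It takes less melittin to permit DNA synthesis than it can take to make synthesis need IP6. At this input the doubtful range lies below about 2.5 µg/mL, on sparse evidence. Repeat at 10 µg/mL, within a series from 1 to 20, pairing tubes with and without IP6 throughout. A fall confined to those lacking IP6 would point to insufficient membrane disruption. Judge the capsids only where the paired ratio has plateaued and the supplemented reaction remains productive.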